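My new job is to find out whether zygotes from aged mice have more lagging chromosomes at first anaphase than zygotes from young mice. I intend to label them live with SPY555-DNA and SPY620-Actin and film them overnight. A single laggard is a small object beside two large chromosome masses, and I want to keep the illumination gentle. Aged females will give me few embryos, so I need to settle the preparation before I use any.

Live mouse zygotes are reported to label much more strongly with this mix when the zona pellucida has been removed with acid Tyrode's beforehand. If I stain them as collected, I could give up signal that I need to see a laggard. I don't know how much the DNA channel itself will gain, so I will start with a pilot on young females.

First, I will divide sibling zygotes into two groups of about ten. One stays intact. The other gets a brief exposure to acid Tyrode's and a prompt rinse in KSOM before meeting any dye.

Next, I will stain both in parallel, each in 500 µl of KSOM with SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000, for 1.5 hours at 37°C in 5% CO2. I will omit the oil for this step, which is said to make labeling more even from run to run. Then I will wash them into KSOM with each dye at 1:1,500 and cover them with mineral oil for imaging.

I will image at the same cell-cycle stage with one set of exposures, chosen so that the brighter group does not saturate, and compare background-subtracted intensity channel by channel. Settings borrowed from intact embryos could clip the signal in stripped ones.

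Because I am scoring division errors, I cannot assume that the acid is harmless. I will follow mitotic timing and cleavage in both groups, along with unstained intact and unstained stripped controls, to separate effects of removal from those of dye or light. I will also watch division closely in the first aged batch.

If stripping clearly brightens the chromosomes and division is just as good, I will strip both age groups alike and set exposures on stripped zygotes. Otherwise, both age groups keep their zonae.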